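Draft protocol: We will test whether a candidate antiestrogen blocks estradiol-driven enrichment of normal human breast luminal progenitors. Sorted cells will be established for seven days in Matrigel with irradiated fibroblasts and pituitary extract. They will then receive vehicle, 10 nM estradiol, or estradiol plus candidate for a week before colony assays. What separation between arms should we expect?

Comments: Even the lowest reference arm contains a potential stimulus. When a background pushes in the treatment's direction, the measurable window narrows. Fly neurobiologists face this with an inactivated synaptic blocker, a control that can nudge branching the same way as the active protein, possibly through residual function.

Here fibroblasts can raise progenitor frequency independently, probably reducing a twofold estradiol gain to little more than a tenth. All three arms may bunch together, and an effective antagonist could be dismissed. Findings vary by lab, so build a check into the revision.

1. Leave feeders out of the gels. Seed 50,000 progenitors per well, piloting survival if they weren't precultured.
2. Check that vehicle frequency remains near input.
3. Add estradiol plus 500 nM fulvestrant, which should erase the gain.
4. Measure PGR, GREB1, H19 and ESR1 after 24 hours of estradiol, and consider day seven. PGR typically increases, but don't exclude cultures for flat PGR and TFF1 alone.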